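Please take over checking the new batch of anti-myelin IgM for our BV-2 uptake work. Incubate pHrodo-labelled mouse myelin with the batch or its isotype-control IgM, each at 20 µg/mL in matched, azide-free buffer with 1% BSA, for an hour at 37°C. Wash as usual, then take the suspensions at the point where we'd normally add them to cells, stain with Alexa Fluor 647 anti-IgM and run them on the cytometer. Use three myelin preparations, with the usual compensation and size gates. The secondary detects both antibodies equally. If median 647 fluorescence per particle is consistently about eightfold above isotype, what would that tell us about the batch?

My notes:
I need to know whether this batch coats our myelin and is still there when the cells would receive it. IgM can be sticky, and myelin offers plenty of lipid, but the isotype is at the same concentration in the same BSA buffer. Since the secondary sees both equally, neither general stickiness nor unequal detection is a good explanation for eightfold.

Could the coat change between incubation and use? Some antibody might come off during washing, or deteriorate over the hour at 37°C. But I'm sampling after those steps, at the usual handover point, so those losses are already counted. Multivalent binding to a repetitive membrane should hold well through staining, and further dissociation would tend to shrink the signal. I can't see it manufacturing this difference.

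Clumping deserves more thought, because an hour with a pentamer could agglutinate fragments, and bigger events carry more fluorescence. The usual size gates should remove gross aggregates, and the median resists a bright tail. To get eightfold from background alone, the typical gated event would need roughly eight times as much stainable material, in all three preparations. Even then, agglutination specific to this batch would itself imply binding. Small clusters could affect the exact ratio, but I'm not trying to count antibodies per fragment.

Then there's pHrodo. It is dim at neutral pH, there are no cells here to acidify it, and both arms contain the same labelled myelin. With normal compensation, it shouldn't contribute a meaningful difference in the 647 channel. If labelling had destroyed the epitope, I'd be looking at a weak result instead.

I'd read a consistent eightfold shift as showing that the new batch binds our labelled myelin well above isotype and stays attached through the normal washes. I'm confident of that. Whether the coating changes BV-2 uptake is the question for the uptake experiments themselves. I'll run the check as written and, given that result, pass the batch for use.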